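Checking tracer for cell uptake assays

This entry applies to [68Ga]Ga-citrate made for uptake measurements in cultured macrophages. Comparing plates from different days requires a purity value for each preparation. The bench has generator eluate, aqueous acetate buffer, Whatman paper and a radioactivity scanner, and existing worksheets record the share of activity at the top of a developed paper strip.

1. Replace the paper with iTLC-SG, keeping the buffer. Paper can exaggerate purity by leaving some free gallium at Rf 0.2 and carrying the rest alongside citrate to 0.95.
2. Test eluate first, because laboratories disagree about this behaviour. Require one peak near 0.1 and an empty product zone.
3. Run the tracer and record the percentage of background- and decay-corrected counts in the peak near 0.9. This is the purity, since free gallium stays behind.
4. Measure colloid at the origin of a second iTLC-SG strip in acid-citrate-dextrose, which moves both soluble forms forward.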